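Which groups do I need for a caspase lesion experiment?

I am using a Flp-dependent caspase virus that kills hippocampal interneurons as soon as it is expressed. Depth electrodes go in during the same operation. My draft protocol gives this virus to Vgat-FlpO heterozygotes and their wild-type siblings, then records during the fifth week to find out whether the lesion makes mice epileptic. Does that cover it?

Best answer: Add carriers that receive a control virus, and randomize carrier littermates between that and caspase, matching dose, surgery and electrodes. Make this your primary comparison and report wild types separately.

Vgat-FlpO heterozygotes can have spontaneous seizures after injection and implantation alone, sometimes about as often as mice lesioned weeks before. Your draft would credit all of those to the lesion. Support for this is limited and comes from cortical recordings, so your control carriers must show whether it applies to you.

Your vector also allows no clean baseline, because cells die during recovery. Start continuous video-EEG as early as practical, continue for at least four weeks after cell loss, and compare the carrier groups' seizure frequencies week by week. Waiting until week five could miss the clearest effect.

To show that previously seizure-free mice became epileptic, use an inducible lesion. Allow two weeks of recovery, record at least one baseline week, and subtract the control carriers' mean change from the lesioned carriers' mean change. Baseline seizures would limit the claim to worsening.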